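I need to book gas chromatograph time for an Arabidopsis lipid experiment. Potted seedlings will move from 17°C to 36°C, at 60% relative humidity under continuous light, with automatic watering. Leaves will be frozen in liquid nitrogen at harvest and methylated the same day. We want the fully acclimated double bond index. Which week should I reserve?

Oxidation in storage would be the obvious worry, but same-day processing leaves little opportunity. What bothers me is a large temperature rise with only middling humidity. Warming at a fixed percentage greatly increases evaporation, and losses can outrun resupply even when water is plentiful.

These seedlings would meet a vapor pressure deficit of 2.4 kPa, probably more than their roots can support. I'd expect stalling or death, so my booking could arrive with no acclimated leaves to measure, and we'd blame the heat.

The date depends on first raising humidity to at least 80%, as potted Arabidopsis requires for weeks above about 32°C. Automatic watering is no substitute. Humid air allows about a month's growth at 36°C and brings the deficit back to 1.2 kPa. The threshold is approximate, so I'll try a few pots, logging beside their leaves while hot. Provided that they keep growing, I'll reserve days 25–30 after the main transfer and maintain that humidity until harvest.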